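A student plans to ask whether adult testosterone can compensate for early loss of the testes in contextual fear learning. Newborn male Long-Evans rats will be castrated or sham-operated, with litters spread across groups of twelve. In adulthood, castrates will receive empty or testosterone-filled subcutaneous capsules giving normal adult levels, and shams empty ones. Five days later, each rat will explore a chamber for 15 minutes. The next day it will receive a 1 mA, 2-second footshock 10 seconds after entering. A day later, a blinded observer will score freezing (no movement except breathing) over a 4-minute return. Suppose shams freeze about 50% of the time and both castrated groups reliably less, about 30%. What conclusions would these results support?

Let's start with what we score, which is stillness. Could castration simply make rats less inclined to sit still? To explain the gap, shams would need an extra 20 percentage points of spontaneous immobility, or 48 seconds of the test. Unshocked rats on a brief return to a chamber usually sniff, groom and move their heads, meeting a strict freezing criterion only a few percent of the time. Baseline immobility is therefore unlikely to be enough, and we can check it by scoring the opening minutes of pre-exposure.

Next we ask what the procedures do besides their intended jobs. Neonatal anaesthesia, separation from the mother, adult surgery and capsule material are shared with the shams, and all groups meet the same chamber. The shock could feel different to a lighter, hormone-deprived rat, but 1 mA for two seconds is well above threshold, and castration tends, if anything, to increase shock sensitivity. That is a poor explanation for less freezing.

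Then we look at what the capsule replaces. Castration removes testicular secretions from birth through puberty and into adulthood, whereas we restore testosterone for five days before pre-exposure. The hormone is present while the rat learns the context, links it to shock and recalls it, and five days allows many androgen effects to appear. Others take weeks after long deprivation, which limits how broadly we can state a failure to rescue.

We can conclude that losing the testes at birth reduces adult contextual conditioned freezing, from about 50% to 30%, and that about a week of normal adult testosterone does not restore it. This supports a developmental role for the testes. It does not tell us whether the critical period is neonatal or pubertal, whether longer replacement would work, or whether the change lies in context memory, its association with shock or the expression of fear.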